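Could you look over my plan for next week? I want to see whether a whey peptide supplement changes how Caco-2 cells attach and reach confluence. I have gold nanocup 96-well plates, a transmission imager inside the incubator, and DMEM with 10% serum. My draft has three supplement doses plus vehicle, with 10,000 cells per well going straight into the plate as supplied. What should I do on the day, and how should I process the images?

Make two changes: coat with polyethyleneimine (PEI), and raise the seeding to 20,000 cells. Only cell material very near the gold registers, so weak adhesion means weak signal, even with serum present. Positively charged PEI helps Caco-2 cells spread and tends to outperform bare gold, poly-L-lysine and collagen IV. At 10,000 cells, expect a sparse signal.

Experience elsewhere is mixed, so begin with a pilot comparing those surfaces, several cell numbers, and PEI from 0 to 1,000 µg/mL. Keep the lowest concentration that saturates the signal with healthy cells and consistent replicates, probably 100 µg/mL. Adjust cell number for your well area, as 20,000 is not a proven optimum.

1. Put 50 µL of sterile 100 µg/mL PEI into the wells, blanks included, for two hours at 37°C.
2. Wash twice with sterile water, because leftover free PEI harms cells.
3. Equilibrate each well in warm medium with its assigned supplement dose, then record the cell-free baseline. Both film and medium alter refractive index, so an earlier baseline would mislead you.
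4. Exchange this for 100 µL of the same medium carrying 20,000 cells. Give blanks medium only.
5. Acquire images every 15 minutes for 72 hours.
6. Analyse whichever colour channel responds most to sucrose standards, which may well be red. For every frame, calculate corrected intensity = pixel intensity − mean cell-free background, and plot covered area and amplitude for each dose.

The curves should level off near 72 hours. Make sure the coated blanks stayed flat, and confirm full coverage from the images or with crystal violet. That still does not demonstrate tight junctions.

It is unknown whether PEI binds charged supplements such as your peptides or hides their effects on attachment, so run a few uncoated or collagen-coated wells too. If your question becomes adhesion to a particular matrix protein, coat with that protein instead.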